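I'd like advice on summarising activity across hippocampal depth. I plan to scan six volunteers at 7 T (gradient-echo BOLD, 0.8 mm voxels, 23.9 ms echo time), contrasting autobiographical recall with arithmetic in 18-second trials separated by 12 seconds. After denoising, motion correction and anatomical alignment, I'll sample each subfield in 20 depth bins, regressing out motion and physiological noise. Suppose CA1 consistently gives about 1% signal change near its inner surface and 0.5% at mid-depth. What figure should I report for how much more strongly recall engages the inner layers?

Dividing 1% by 0.5% suggests that recall engages the inner layers twice as strongly. That is a correct description of the BOLD signal, but turning it into a neural ratio assumes that equal activity produces equal signal at both depths.

Gradient-echo BOLD does not meet that assumption, even at 7 T. It is strongly weighted towards veins, which carry oxygenation changes away from the active tissue and amplify the signal where venous blood volume is high. CA1's inner surface borders the vestigial hippocampal sulcus and its veins, so your peak lies where a vascular bias is expected. Such biases can be twofold or more, enough to explain the entire difference.

Subtracting arithmetic does not cancel this, because the vessels scale the task difference too. Physiological regression leaves task-driven venous signal intact, and consistency across volunteers is expected from shared vascular anatomy. Also, CA1 spans only about two or three of your voxels, so the 20 bins overlap heavily and surface signal leaks inward.

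You therefore cannot give a figure for stronger layer engagement from these data. Report that the recall-minus-arithmetic BOLD change was about 1% near the inner surface and 0.5% at mid-depth, with individual profiles and the venous contribution stated as unresolved. To pursue the neural question, map veins with susceptibility-weighted imaging, see whether the gradient survives their exclusion, and add a less vein-sensitive measurement such as VASO.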